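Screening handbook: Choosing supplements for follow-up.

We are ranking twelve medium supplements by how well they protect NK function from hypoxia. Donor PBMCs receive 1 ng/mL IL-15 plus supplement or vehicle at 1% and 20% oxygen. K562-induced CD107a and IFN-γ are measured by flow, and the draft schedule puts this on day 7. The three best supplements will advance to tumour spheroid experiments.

1. Move the screen to day 3, keeping PBMCs whole. By day 7, the CD107a deficit disappears and the IFN-γ difference reverses, apparently because dividing normoxic controls lose cytokine output.
2. Pilot both days with vehicle first, because evidence for this timing is limited.
3. Subtract unstimulated values and rank supplements by improvement over vehicle at 1% oxygen. Inspect both arms, since weakening the normoxic control also raises the hypoxia/normoxia ratio.
4. Confirm the winners by measuring target death, because killing can remain impaired when degranulation looks normal.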